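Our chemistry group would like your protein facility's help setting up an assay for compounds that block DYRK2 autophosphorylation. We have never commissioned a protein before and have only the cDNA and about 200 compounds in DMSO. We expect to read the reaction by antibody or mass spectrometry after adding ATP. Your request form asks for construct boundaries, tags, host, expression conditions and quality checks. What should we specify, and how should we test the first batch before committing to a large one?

Ask for DYRK2 that is demonstrably unphosphorylated at your chosen site, and commission only a pilot. DYRKs autophosphorylate their activation-loop tyrosine as they fold, so a standard active prep arrives with that reaction finished. Dephosphorylating mature protein may not restore it.

I'd put this on the form:

1. The readout is the second tyrosine of the activation-loop YTY motif, Tyr382 in the 601-residue isoform or Tyr309 in the shorter one. Sequence your cDNA to confirm which you have.
2. Make full-length protein and roughly residues 145 to 550 of the long isoform, keeping the N-terminal NAPA and DH regions that support autophosphorylation. Include a kinase-dead control.
3. Use a TEV-cleavable His6 tag, avoiding GST because it dimerises.
4. Express one litre each in E. coli BL21(DE3), with and without lambda phosphatase, using 0.2 mM IPTG overnight at 16 to 18 °C.
5. Purify by nickel and size exclusion into 25 mM HEPES pH 7.5, 250 mM NaCl, 0.5 mM TCEP and 5% glycerol.
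6. Require over 90% purity, a single monomer peak, intact mass, site occupancy by peptide mapping and no residual phosphatase.

To test the pilot, incubate 1 µM protein with 10 mM magnesium, with and without 1 mM ATP, sampling over two hours at 30 °C. Validate any antibody by peptide mapping, since intact mass can rise through unrelated sites. Scale up only if your site shows a reproducible rise, ideally fivefold, that is absent in the dead mutant, tolerates 1% DMSO and gives Z′ above 0.5.

If the site is already full, try expression from a cold-shock vector at about 6 °C. That holds back Ser97 autophosphorylation in DYRK1A but may not carry over to your site, so repeat the ATP test. If the site stays empty, try brief warming of the unphosphorylated protein at 37 to 50 °C with ATP, though this is exploratory. The safer fallback is cell-free translation with compounds present from the start, measuring phosphorylated over total kinase. I'd pilot that in parallel.

Keep the ordinary active prep for a peptide counterscreen, which separates folding-selective compounds from conventional inhibitors. If conventional inhibitors are all you want, that assay alone will do.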